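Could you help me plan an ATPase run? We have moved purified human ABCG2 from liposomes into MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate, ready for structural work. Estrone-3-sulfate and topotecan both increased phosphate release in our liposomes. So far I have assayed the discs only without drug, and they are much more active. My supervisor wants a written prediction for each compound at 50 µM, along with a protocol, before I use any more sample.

The phosphate you measure comes from two populations, transporters cycling empty and transporters cycling with drug. If f is the loaded fraction, then v ≈ (1 − f) × v_empty + f × v_loaded. Adding drug pulls the rate toward that drug's loaded rate, which can lie on either side of the baseline.

**For your discs, predict estrone-3-sulfate above the drug-free rate and topotecan below it.** In liposomes, the empty cycle is slow enough for both to stimulate. In discs, it overtakes the topotecan cycle, probably because this bulkier drug delays closure of the nucleotide-binding domains. The estrone-3-sulfate cycle is faster still, so your high baseline leaves room for stimulation.

I would proceed as follows.

1. Divide one disc preparation among solvent alone, 50 µM topotecan, 50 µM estrone-3-sulfate and a known inhibitor such as Ko143. Keep the solvent concentration equal.
2. Assay at 37 °C with 2 mM ATP and 10 mM MgCl₂. Subtract protein-free blanks and use initial slopes. Do not discard the discs because topotecan slows them.
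3. Run a concentration series of each substrate to find the size of its effect.
4. Confirm the directions in an independent reconstitution. The evidence for this reversal is narrow, so it is worth establishing in your own hands.
5. Repeat the panel in proteoliposomes, and report absolute rates beside fold changes. Discs slowed by topotecan may still outpace liposomes stimulated by it.
6. Support any statement about transport with direct, ATP-dependent uptake of the compound into liposomes. Neither hydrolysis nor competition with another substrate shows that it crosses the membrane.

When you write this up, attribute the difference to the preparation as a whole, since the lipids or sterol may contribute along with the scaffold. Present slower closure as the likely explanation, because these assays do not measure it.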